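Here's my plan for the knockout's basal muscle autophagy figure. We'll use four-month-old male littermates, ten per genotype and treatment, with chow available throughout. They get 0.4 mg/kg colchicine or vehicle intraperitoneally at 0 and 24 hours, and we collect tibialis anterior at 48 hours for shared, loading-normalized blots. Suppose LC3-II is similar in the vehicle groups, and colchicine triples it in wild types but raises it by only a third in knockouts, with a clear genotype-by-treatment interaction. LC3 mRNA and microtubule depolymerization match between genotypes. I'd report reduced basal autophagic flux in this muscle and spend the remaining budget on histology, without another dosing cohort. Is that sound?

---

Two days of colchicine at 0.4 mg/kg per day is an established way to assess flux in adult mouse skeletal muscle, so you are using the assay in its intended setting, though not every laboratory sees LC3-II rise in fed mice. It depends on the block being comparable between groups. A knockout with different drug exposure or more stable microtubules could accumulate less LC3-II despite normal autophagy, but your matched depolymerization argues directly against that.

Next I would ask whether the knockouts simply have less LC3 to work with. Matched mRNA makes reduced transcription an unlikely explanation. It does not formally exclude a translation difference, but nothing you describe points to one. Could LC3-II already be near a ceiling because degradation is blocked? Similar vehicle levels argue against a large backlog. They are also quite compatible with reduced flux, since slower formation and slower clearance can leave the standing pool unchanged.

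Feeding matters because muscle autophagy responds to fasting, and colchicine can make mice eat less. Still, chow is always available, the dose is generally tolerated, and accumulation over two days should soften the effect of any one meal. Explaining your result that way would take a substantial genotype-specific response that you have no reason to suspect. Littermates of one sex and age, a single muscle and shared blots remove most other routine confounders.

Finally, the comparison is the right one. Wild types gain about twice their baseline LC3-II while knockouts gain about a third of a similar baseline, and you test that difference through the interaction with ten mice per group.

Your plan is sound, and I would be confident reporting reduced basal autophagic flux, measured by LC3-II accumulation, in the tibialis anterior of fed males. Another dosing cohort is unlikely to change that reading, so put the remaining budget into histology.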